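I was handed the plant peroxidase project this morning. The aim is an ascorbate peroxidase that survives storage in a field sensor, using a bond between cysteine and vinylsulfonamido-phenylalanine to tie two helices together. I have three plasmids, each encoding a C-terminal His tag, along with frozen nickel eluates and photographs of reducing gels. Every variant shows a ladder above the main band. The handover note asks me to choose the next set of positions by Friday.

Normally I would write off these positions and model new ones, but that blames geometry for something the preparation may have caused. With this electrophile, tagged protein purified on nickel can oligomerize even when the site is good. That warning rests on limited myoglobin evidence, so I will repeat one tagged preparation for comparison.

My first order is therefore primers to put TAA before each tag. Digesting the frozen eluates would not give me back electrophiles that have already reacted.

My enzyme is acidic, so myoglobin's cation exchange at pH 6 is unlikely to suit it. I will try anion exchange near neutrality, watching for amber truncations now that no tag excludes them. The concentrated pools will then sit overnight at pH 8.5 before I judge anything.

I need gels beside the parent, plus masses after iodoacetamide, since this staple is mass-neutral. Each free cysteine adds 57 Da, and I must allow for native ones. If closure stays partial, I will try chloroacetamide before relocating it. Melting temperature, heme retention and activity will decide what goes into the sensor.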